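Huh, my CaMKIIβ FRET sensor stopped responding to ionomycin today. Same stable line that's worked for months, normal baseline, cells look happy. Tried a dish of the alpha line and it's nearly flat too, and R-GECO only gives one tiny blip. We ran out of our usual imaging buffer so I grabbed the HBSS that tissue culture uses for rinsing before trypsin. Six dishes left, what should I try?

It's almost certainly the HBSS. The kind used before trypsin normally lacks calcium and magnesium, and ionomycin needs extracellular calcium to give a sustained rise. The tiny R-GECO blip fits with internal stores emptying once.

1. Check the label for calcium, magnesium and EDTA. If it contains EDTA, use a different buffer.
2. Otherwise, add 2 mM CaCl2 and 1 mM MgCl2 (100 and 50 µL of 1 M stocks per 50 mL), plus 20 mM HEPES, pH 7.4, if imaging in room air.
3. Equilibrate one dish in this for 10 minutes, record a baseline and add your usual ionomycin, ideally watching R-GECO too. If both signals return, carry on with the other five.
4. If R-GECO stays flat, try a fresh ionomycin aliquot on a second dish, since degraded stock is the next suspect. Keep serum and BSA out because they bind it.

If you still have a treated dish on the scope, add 2 mM calcium while recording. A prompt response confirms the diagnosis without costing you a dish.

Keep the remaining dishes in growth medium until needed, since calcium-free buffer depletes stores and loosens cells. If there's no calcium stock handy, serum-free, phenol red-free DMEM with HEPES will do, as it contains about 1.8 mM.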